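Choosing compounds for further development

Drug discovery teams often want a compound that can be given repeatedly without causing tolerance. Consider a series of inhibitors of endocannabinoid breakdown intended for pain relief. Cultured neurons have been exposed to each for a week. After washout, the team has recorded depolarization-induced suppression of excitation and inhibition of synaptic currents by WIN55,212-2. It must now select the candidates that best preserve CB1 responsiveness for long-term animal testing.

Selection should wait for two further curves. WIN's high efficacy can preserve its EC50 and maximum despite substantial CB1 impairment, probably through receptor reserve. For each candidate and vehicle, measure inhibition by 2-AG (initially 0.1–10 µM) and the partial agonist THC (about 0.01–1 µM) during 0.1 Hz stimulation. Fit logistic curves, and favor candidates that preserve potency and maximal effect for both. Losses with both indicate impaired signaling regardless of WIN. Because evidence across laboratories is mixed, check the ranking in fresh cultures before committing animals.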